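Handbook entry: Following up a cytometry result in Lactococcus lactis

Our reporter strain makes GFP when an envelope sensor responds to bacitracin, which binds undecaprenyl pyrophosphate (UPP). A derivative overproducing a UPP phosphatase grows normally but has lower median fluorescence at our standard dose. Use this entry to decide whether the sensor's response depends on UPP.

A quick write-up would credit the dimmer cells to lost UPP. Yet overproducing such an enzyme can halve output nonspecifically, even in healthy cells.

1. Delete the main UPP phosphatase, and complement the deletion. Accumulating target may give a clearer answer than removing it.
2. Record fluorescence at an early steady state across subinhibitory doses, from zero to plateau. The zero shows whether UPP alone signals.
3. Compare raw plateaus, then scale each strain from its minimum to its maximum. This separates brightness from sensitivity.
4. Fit y = 100/(1 + (EC50/dose)^h), with half-maximal dose EC50 and slope h. Compare shared and separate EC50s by F test, because extra target should lower the dose needed.
5. Repeat with an inducer that binds another target, and with a related sensor. This step decides the matter: only a shift absent from these controls supports UPP dependence.
6. If the sensor regulates itself, confirm under an independent promoter to exclude feedback.

Results vary between labs, so verify the pattern in independent clones. It does not prove binding.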